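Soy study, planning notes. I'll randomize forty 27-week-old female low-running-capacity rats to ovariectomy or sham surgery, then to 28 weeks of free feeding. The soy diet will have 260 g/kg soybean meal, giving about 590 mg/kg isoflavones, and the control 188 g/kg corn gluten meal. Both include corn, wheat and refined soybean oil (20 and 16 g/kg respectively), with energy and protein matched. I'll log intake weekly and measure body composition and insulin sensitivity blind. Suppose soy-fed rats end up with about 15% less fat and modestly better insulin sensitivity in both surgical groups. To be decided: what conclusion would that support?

The obvious reading is that the soy diet reduces fat and modestly improves insulin sensitivity in these rats, whether or not they have ovaries. Diet is randomized, energy and protein are matched, and the outcomes are measured blind.

The comparison would be blurred if the control diet also supplied a meaningful dose of phytoestrogens, and it does contain soybean oil. However, isoflavones stay with the meal when the oil is extracted, and refining leaves traces at most. Even allowing a generous few milligrams per kilogram of oil, 16 g/kg would contribute roughly 0.05 mg/kg of diet, about ten thousand times less than the soy diet's 590 mg/kg. Corn and wheat contain very little isoflavone, and their lignans are present in both diets. Any background exposure would also tend to narrow the gap between groups, so it would not explain the benefit seen.

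The straightforward reading holds. I can conclude that, compared with a corn gluten diet, 28 weeks on a soybean meal diet rich in isoflavones leaves female low-running-capacity rats with about 15% less fat and modestly better insulin sensitivity, and that the benefit does not require ovariectomy. The claim belongs to the soy diet as a whole, since its protein and isoflavones come together. I will report the diet effect and the diet-by-surgery interaction with confidence intervals, and use the intake records to see whether lower consumption accompanied the difference in fat.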